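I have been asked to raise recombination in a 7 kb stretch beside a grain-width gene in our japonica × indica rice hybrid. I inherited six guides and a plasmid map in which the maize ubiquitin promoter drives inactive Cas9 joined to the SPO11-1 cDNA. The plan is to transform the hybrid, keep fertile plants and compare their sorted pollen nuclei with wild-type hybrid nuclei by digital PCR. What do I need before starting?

That insert has no introns. Under this promoter, a cDNA fusion can be in frame yet fail to restore mutant fertility, so I should not expect extra crossovers from it. I will rebuild with genomic SPO11-1.

Fertile hybrids would prove nothing, since they have their own gene. I will transform callus from a spo11-1 heterozygote's seeds, identify homozygous mutant regenerants and compare seed set with dCas9-only controls. I also need intact fusion in anthers, because released SPO11-1 could rescue. Then I can screen many hybrid events for protein, each guide and binding.

False recombinants may be as common as real ones, so mixed pollen from the two parents goes into every run. Using recombinants per genotyped nucleus, I will calculate (test − mixture)/(wild type − mixture), carrying uncertainty from all three counts. I will also report the raw ratio, which is pulled toward one.

Evidence for stimulation is thin and labs disagree, so I will recheck any increase in heterozygous progeny against siblings carrying the fusion without guides.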